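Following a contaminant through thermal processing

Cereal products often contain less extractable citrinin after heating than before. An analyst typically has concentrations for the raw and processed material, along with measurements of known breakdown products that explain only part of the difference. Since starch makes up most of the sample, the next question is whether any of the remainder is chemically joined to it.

Heat citrinin on dry starch (140 °C, one hour), then liquefy the mixture with aqueous thermostable α-amylase (95 °C, half an hour) for LC-MS. Avoid substituting methyl glucoside, in which citrinin may vanish without leaving detectable conjugates. When predicting masses, add citrinin to the sugar and subtract both water and carbon dioxide, as the simple ester gives hardly any signal. The glucose product has [M+H]⁺ 369.154, and each additional glucose unit adds 162.053. The evidence for these identities is slender, so verify that peaks exceed twice the starch blank and are missing from citrinin heated alone.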